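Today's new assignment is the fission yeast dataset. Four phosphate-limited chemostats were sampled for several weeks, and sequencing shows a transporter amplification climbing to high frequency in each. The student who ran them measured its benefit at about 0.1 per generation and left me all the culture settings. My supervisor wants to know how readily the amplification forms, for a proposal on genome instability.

Since the rate is what matters, I can't settle for Wright–Fisher, even with effective size matched. It could reproduce the sweeps and the student's fitness value while confidently placing the rate around fourfold too high.

I'll write a stochastic vessel simulation, including start-up, phosphate-dependent division, dilution and mutation, and fit that. I'll also feed its trajectories, generated at rates I choose, to Wright–Fisher and record the inflation and interval coverage. That gives me our own divisor, which I need because fourfold rests on little evidence. The proposal should call either estimate model-dependent.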